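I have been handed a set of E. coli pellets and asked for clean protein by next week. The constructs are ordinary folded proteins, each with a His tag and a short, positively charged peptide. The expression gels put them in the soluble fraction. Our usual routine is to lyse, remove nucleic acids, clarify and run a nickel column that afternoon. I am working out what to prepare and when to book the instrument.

I should incubate the unspun lysates in 0.2% sarkosyl for 15–18 hours at room temperature, mixing gently, and book the column for the following day. Solubility does not guarantee binding with cationic fusions. Their tags may be masked, and our routine could send much of the target to waste. I will also elute with 0.2% sarkosyl present, then dialyze. That should give cleaner, more plentiful protein that is still folded. The evidence is narrow, so I will split my first lysate, blot for losses with and without treatment, and check for clipping and retained activity.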